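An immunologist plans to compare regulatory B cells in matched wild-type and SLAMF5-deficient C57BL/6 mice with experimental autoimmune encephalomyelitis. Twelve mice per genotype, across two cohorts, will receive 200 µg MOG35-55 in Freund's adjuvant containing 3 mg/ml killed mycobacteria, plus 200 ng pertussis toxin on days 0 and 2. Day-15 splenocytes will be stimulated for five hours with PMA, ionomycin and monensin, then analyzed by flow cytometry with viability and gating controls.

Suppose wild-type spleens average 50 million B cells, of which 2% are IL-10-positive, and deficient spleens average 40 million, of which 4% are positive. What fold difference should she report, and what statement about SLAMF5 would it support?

I get 1.0 million IL-10-positive B cells per wild-type spleen and 1.6 million per deficient spleen, so I need to ask what else the reagents might contribute.

The oil and mycobacteria inflame and enlarge the spleen and can stimulate B cells, while pertussis toxin alters lymphocyte trafficking. Could these produce the difference without autoimmunity? They could contribute substantially, but both genotypes receive them, so the genotype comparison holds. I would need adjuvant-and-toxin controls lacking MOG only to claim that the effect is specific to the disease.

PMA and ionomycin reveal the capacity to make IL-10, while monensin traps it, and all three can stress cells. To explain a doubling, their toxicity would have to differ greatly by genotype within five hours, which is unlikely and should show in the viability staining.

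I would report a twofold higher frequency and a 1.6-fold higher absolute number, calculating counts for each mouse. The data support the statement that SLAMF5 deficiency increases splenic IL-10-competent B cells at day 15 in this model, consistent with SLAMF5 restraining that population. They do not yet establish a B-cell-intrinsic effect, disease specificity or greater suppressive function.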